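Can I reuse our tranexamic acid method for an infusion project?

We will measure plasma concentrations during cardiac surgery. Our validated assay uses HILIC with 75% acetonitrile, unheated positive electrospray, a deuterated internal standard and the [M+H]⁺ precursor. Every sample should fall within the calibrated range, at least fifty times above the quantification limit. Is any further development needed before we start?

No, your method suits the job. With that source and eluent, tranexamic acid mostly forms an acetonitrile adduct, 41 units above [M+H]⁺, especially at faster flow. The missed signal matters near the quantification limit. For trace work, you would scan a standard through the column and, if the adduct was large, compare both precursors in low plasma spikes with your labeled standard.

Your samples will be at least fifty times above the limit, where the two ions give the same concentrations. Keep [M+H]⁺ and run the validated assay with your usual quality controls.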